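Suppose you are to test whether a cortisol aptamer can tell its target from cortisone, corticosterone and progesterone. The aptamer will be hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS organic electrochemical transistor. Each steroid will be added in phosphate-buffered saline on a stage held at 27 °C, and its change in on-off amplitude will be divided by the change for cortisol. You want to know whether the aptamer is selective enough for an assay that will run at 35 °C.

**1. The whole panel is to run at 27 °C. Why does that matter?**

On this device, a cortisol aptamer can lower the amplitude near 20 °C, raise it near 35 °C and give no significant response at 25 to 30 °C, where it still binds in solution. Reversal is known for two sequences, and the silent interval for just one. If yours is silent at 27 °C, every selectivity ratio will have noise for a denominator.

**2. What should you do before comparing steroids?**

First, measure cortisol at about 21, 25, 27 and 35 °C. Use one near-saturating dose, well above the solution dissociation constant, since immobilization can weaken apparent affinity. Record the amplitude after dosing minus the amplitude before, keeping the sign.

Run vehicle-only and nonspecific DNA controls at each temperature. Look for repeatable responses beside flat controls, and suspect an artifact if a control flips. Between device batches, compare signs rather than sizes.

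Wherever cortisol gives nothing, run isothermal titration calorimetry at that temperature. A curve clearly distinct from the dilution control shows binding, although it takes much more sample and describes only free aptamer.

Then put the other steroids through the same temperatures. Whether their signals can reverse is unknown, so one flat trace is weak grounds for ruling out cross-reactivity. For apparent affinities, titrate separately at each responsive temperature.

**3. Why would warming reverse the signal?**

The likely cause is that temperature changes the conformations of the unbound aptamer. Binding would then compact the charged DNA layer when cool, extend it when warm and barely alter it in between, shifting the effective gate potential accordingly. Those thickness changes are only inferred electrically, and your decision does not depend on them. Judge selectivity at the assay's 35 °C, once cortisol gives a repeatable response there.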